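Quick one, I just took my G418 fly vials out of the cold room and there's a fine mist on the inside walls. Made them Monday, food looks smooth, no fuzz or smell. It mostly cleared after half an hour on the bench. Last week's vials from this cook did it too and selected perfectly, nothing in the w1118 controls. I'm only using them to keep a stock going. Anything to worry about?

No, that's just condensation, and the vials are fine to use. Moisture from the food collects on the cold walls and evaporates again as they warm, which is why it mostly cleared on the bench. It won't affect the G418, which keeps well in refrigerated food for a few weeks, and last week's clean w1118 controls show that this cook selects properly.

Let the vials reach room temperature before adding flies, since adults can get stuck on wet walls. If any large drops remain, wipe them off with a clean tissue or give the vials another half hour with the plugs in. A faint haze doesn't matter.

Keep the rest plugged and bagged in the cold room so they don't dry out, and take out what you need an hour or so before flipping. There's no need to remake anything or run extra controls for this, so go ahead and flip your stock.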